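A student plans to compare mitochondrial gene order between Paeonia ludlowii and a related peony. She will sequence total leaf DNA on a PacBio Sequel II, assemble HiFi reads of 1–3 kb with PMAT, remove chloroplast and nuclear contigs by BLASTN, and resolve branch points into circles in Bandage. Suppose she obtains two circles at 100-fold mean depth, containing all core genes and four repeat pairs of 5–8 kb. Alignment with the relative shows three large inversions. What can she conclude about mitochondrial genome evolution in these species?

Let's imagine that the inversions turn out to be wrong, although depth was good, the circles closed and every core gene was present. Which step could those checks miss? They show that we have the sequence, but a wrong ordering of the same pieces would pass them all. That takes us back to the branch points in Bandage.

We can draw one repeat with flanks A and B at its first copy, and C and D at its second. To distinguish A–B and C–D from A–D and C–B, we need reads crossing the whole repeat into unique sequence on both sides. Our reads are 1–3 kb and our repeats are 5–8 kb, so none can, at any depth. Differences between copies could help, but recombination and gene conversion usually keep large plant mitochondrial repeats nearly identical. Mapping the reads back would show smooth coverage over either arrangement.

Is that enough to explain the result? Choosing the other path through an inverted pair flips the intervening segment, while doing so at a direct pair splits or fuses circles. Four pairs allow up to sixteen combinations, easily enough to produce three inversions and two circles. Repeats this large also commonly recombine in the plant, so even a real arrangement may be just one of several present in both species.

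She can therefore compare gene content, sequence and gene order within the unambiguous contigs, but cannot yet claim two chromosomes or three evolutionary inversions. We should first locate the breakpoints. Inversions ending in those repeats are unresolved, and probably reflect assembly choices or interconverting forms. Any with read-spanned breakpoints in unique sequence can stand, provided the relative's assembly is equally well supported. For the rest, she needs reads of roughly 15–20 kb and counts of each flank combination, ideally in both species.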